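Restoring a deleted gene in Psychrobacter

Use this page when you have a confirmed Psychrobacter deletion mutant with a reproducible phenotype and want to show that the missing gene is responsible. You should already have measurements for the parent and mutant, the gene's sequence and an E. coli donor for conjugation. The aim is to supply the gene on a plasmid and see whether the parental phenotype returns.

1. Keep any vector already shown to replicate in your strain. Otherwise, start with a mobilizable shuttle carrying a native Psychrobacter replicon. The usual broad-host-range choice, pBBR1MCS-2, may not replicate, and better mating cannot compensate. ColE1 vectors are also unreliable.
2. If necessary, build the shuttle by adding a native plasmid's replication gene, promoter and origin to a mobilizable backbone, preserving its functions. Avoid relatives of resident plasmids, which risk incompatibility.
3. Transfer the empty vector into the mutant before cloning, so that a failure costs no construct. Include plain pBBR1MCS-2 if you hope to use it, because findings vary between laboratories and it does permit complementation in at least one strain.
4. Compare transconjugants per recipient. If only the shuttle succeeds, suspect replication. If both fail, verify transfer with a permissive host before examining selection, restriction and other replicons.
5. Recover intact plasmid from purified colonies, since resistance alone does not prove maintenance.
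6. Measure the resistant fraction after unselected growth lasting as long as your assay, because loss weakens complementation. Clone once retention is adequate.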